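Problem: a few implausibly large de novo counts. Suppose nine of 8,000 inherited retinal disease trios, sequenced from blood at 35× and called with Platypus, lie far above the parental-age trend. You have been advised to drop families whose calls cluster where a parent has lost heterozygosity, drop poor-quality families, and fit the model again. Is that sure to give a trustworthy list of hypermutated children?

Yes, for the large artifacts behind extreme counts: the procedure is established in this kind of data. Its sensitivity to small events is unknown, so it does not certify every trio with a normal count.

When most of a parent's blood cells lose a transmitted allele across a region, inherited variants there pass standard filters as de novo. Expect this to explain roughly half of extreme outliers, with most of the rest being true hypermutation.

Plot each of the nine children's calls by position. Within any cluster, calculate each parent's ratio of heterozygous to homozygous genotypes, and look for a drop in one parent together with low-level alternate reads at the called sites. Where these coincide, treat the calls as probably inherited and exclude the trio. Inspect the other outliers' reads and remove poor-quality trios.

Then refit the negative binomial, identity-link regression on both parental ages, because the excluded trios distort it and can hide a few real outliers. Test studentized residuals against t with N − 3 degrees of freedom at P < 0.05/N, where N counts the retained trios, and take the clean high outliers forward as your list.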